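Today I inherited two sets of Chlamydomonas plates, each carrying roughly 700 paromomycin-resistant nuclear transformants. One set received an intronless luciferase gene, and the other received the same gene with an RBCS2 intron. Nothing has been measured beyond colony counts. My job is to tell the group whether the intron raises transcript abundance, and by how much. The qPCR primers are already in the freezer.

I should assay individual clones for luciferase before making any RNA. Scraping all 700 together is tempting, but resistant colonies are often mostly silent, with anywhere from under 5% to about 80% expressing. If mine are mostly silent, both pools could sit near RT-qPCR background and look alike despite different light output.

I'll grow 160 random picks per construct for three days, subtract parental luminescence, and normalize to chlorophyll fluorescence. If positives are scarce, the best five from each set get expanded, retested and mixed in equal cell numbers for DNase-treated RNA. Each mix counts as one sample, so I need independent transformations too.

My fold change will be 2^(−ΔΔCq), where ΔΔCq is the intron version's transgene-minus-reference Cq less the intronless version's. That describes only the best clones, so I'll list the fraction expressing and unselected pool activity separately.

The RNA concern rests on one study, and experience varies among labs. I'll check whether mRNA tracks activity in my cultures and stands well clear of parental and no-reverse-transcriptase controls.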